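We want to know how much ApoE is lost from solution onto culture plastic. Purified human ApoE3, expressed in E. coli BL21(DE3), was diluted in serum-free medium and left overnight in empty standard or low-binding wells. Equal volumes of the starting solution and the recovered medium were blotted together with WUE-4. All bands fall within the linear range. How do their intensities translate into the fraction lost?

A band's background-subtracted signal is S = kA, where A is the amount loaded and k is the response per unit of protein. Therefore S(recovered) / S(start) equals the fraction remaining whenever k is constant.

With WUE-4, sialylation lowers k, so ApoE from mammalian cells calls for neuraminidase and mock digests. This protein was made in E. coli BL21(DE3), which does not sialylate it, and nothing in the wells can add sialic acid. Thus k cancels without any digestion.

Use the bands directly for each plastic: fraction lost = 1 − S(recovered) / S(start).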